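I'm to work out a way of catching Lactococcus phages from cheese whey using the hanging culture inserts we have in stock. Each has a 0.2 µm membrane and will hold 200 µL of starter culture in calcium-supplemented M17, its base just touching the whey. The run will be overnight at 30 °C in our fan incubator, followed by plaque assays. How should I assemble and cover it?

What strikes me is how little liquid there is, and that nearly all of it stands above the bath. I'd like to believe that a wet membrane will replace whatever leaves. But a raised, vented compartment can lose water upwards as vapour and downwards under its own weight, with no assurance of a refill.

Filter plates used for coliphage enrichment do seem to shrink under loose lids, probably by one or both routes, and they give lower broth titres and nothing from soft agar. My inserts are much like those wells, with whey as the pool. I can only suspect the same of them, but the price would be calling contaminated whey clean.

I'll close each insert with adhesive PCR film, stuck down around the whole rim, keeping pressure off the membrane. Phages need no evaporative current to enter, and Lactococcus needs no airing. The assembly goes in a lidded tray with Parafilm round the joint.

First I'll spike whey with a known phage at 10^6 PFU/mL and measure insert volumes before and after. Host-free inserts should approach the whey's titre, and seeded ones should far exceed it. If any shrink, I'll fix their seals before running samples.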